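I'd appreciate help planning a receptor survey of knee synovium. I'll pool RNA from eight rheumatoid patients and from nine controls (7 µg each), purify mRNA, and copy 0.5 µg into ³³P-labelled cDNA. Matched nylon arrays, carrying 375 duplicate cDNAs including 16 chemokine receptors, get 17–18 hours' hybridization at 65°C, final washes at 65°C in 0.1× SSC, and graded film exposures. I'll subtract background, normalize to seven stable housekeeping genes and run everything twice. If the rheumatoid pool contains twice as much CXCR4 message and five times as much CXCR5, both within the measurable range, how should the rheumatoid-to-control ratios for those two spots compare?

Array hybridization works best on intact RNA from comparable cell populations. It relies on each spot recognizing one transcript, on immobilized DNA being in excess, and on reference genes tracking total input. Synovium is a mixed tissue, and chemokine receptors are a related gene family, so those assumptions deserve a look.

Cross-hybridization could add signal from another receptor to the CXCR5 spot. This could matter if CXCR5 were scarce and its relative abundant. For example, an unchanging contribution equal to the true control signal would turn a fivefold difference into a threefold one. However, washing at 65°C in 0.1× SSC strongly favours long, nearly perfect duplexes. CXCR5 is too divergent from the other receptors, including CXCR4, for much mismatched material to survive, so a distortion of that size is unlikely.

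Rheumatoid synovium also contains more leukocytes than control tissue. That affects the biological explanation, since extra CXCR5 message may simply come from extra B cells, but it does not distort measurement of the pooled RNA. With stable housekeeping genes, normalization corrects for overall labelling and exposure differences. Transcript-specific differences in copying and hybridization efficiency cancel when each spot is compared with its counterpart.

Film could compress the ratios if strong spots saturated or faint ones approached background. Both messages are stipulated to be measurable, however, and the graded exposures allow each gene to be read within the useful range, using matched exposures for the two membranes.

The rheumatoid-to-control ratios should therefore be about 2 for CXCR4 and about 5 for CXCR5, making the CXCR5 ratio roughly 2.5 times as large, even if the CXCR4 spot is darker. These values describe the pools and do not show how many individual patients share the increase.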